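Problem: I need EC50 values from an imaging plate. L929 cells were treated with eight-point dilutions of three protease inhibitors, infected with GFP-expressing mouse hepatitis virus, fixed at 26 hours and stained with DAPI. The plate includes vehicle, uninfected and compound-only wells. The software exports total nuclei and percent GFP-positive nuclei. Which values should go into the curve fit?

Solution: Rescore the images before fitting. This virus fuses and kills cells, and dying syncytia can lose GFP while remaining attached. The export calls their nuclei uninfected. Vehicle wells probably lose the most signal, which would make the inhibitors look weaker.

1. Segment nuclei in DAPI, keeping large clumps.
2. Without using GFP, merge closely spaced nuclei and call large clusters syncytia. Choose cutoffs that recover hand-marked examples but find almost nothing in equally dense uninfected wells.
3. Set the GFP threshold from uninfected wells.
4. Score the fraction of nuclei in a GFP region or a syncytium, counting each once.
5. Calculate inhibition as 100 × (vehicle − treated) / (vehicle − uninfected), using same-plate control means, and fit this against concentration.

Report GFP area, syncytium count, cluster area and nuclei beside each curve, and inspect compound-only wells for clumping or toxicity. The size of the EC50 error is not established, so validate the masks by eye and compare fits from both scores. If many cells have detached, repeat with earlier fixation, because rescoring cannot recover them.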